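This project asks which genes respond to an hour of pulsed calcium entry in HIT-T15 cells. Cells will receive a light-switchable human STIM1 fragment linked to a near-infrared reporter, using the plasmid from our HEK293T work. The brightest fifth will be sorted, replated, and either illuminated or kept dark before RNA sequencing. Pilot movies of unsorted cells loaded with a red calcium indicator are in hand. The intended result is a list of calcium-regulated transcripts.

The sort enriches for high actuator levels in β-cells that have only their native Orai. In this line, such cells can give weaker calcium responses than dim ones, unlike the near-uniform behavior of HEK293T. A short gene list could then merely reflect a failed stimulus.

The gate will therefore be set from the pilot movies. For all reporter-positive cells, responsive or otherwise, we will compute (F − F0)/F0 at roughly 100 seconds relative to the prelight baseline. Both response and baseline will be plotted against brightness and tested with two-sided correlations. Existing evidence is too limited to supply the slope.

If responses fall with brightness, we will express human Orai1 from the same transcript, which should make stimulation largely insensitive to expression level. Sequencing will wait until imaging confirms that bright cells respond. The fallback is a dimmer gate with verified responses.

We will also score nuclear NFAT in cells fixed without light, since leak could induce genes in the dark controls and conceal real targets.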